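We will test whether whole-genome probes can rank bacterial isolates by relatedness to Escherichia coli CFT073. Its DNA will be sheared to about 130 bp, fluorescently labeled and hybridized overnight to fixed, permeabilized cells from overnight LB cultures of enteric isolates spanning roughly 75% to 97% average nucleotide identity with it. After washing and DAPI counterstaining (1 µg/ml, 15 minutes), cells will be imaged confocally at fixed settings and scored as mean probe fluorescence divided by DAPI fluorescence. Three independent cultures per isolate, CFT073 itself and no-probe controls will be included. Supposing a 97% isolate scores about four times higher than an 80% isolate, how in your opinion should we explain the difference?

The ratio compares probe binding with total DNA, so the question is which differences between isolates it fails to cancel. Growth phase changes chromosome number, but an extra chromosome supplies both more probe targets and more DAPI sites. That effect largely cancels, and overnight LB cultures should all be near stationary phase anyway. The remainder is very unlikely to approach fourfold.

Base composition and accessibility cancel less well. DAPI prefers AT-rich DNA and enters cells more easily than a 130-base probe does. However, the GC differences among typical enterics at these identities should shift staining by roughly tens of percent, and a more GC-rich distant isolate would score higher, narrowing the gap. Similar envelopes, permeabilized identically, also make a fourfold difference in access unlikely.

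Residual ribosomal RNA could bind the probe's rRNA gene fragments without adding DAPI signal. Because those sequences are highly conserved among enterics, this would mainly add a shared background and compress the difference. RNase treatment would help most in separating the distant isolates.

The fourfold difference is best explained by greater sequence similarity to CFT073. At 97% identity, a 130-base fragment carries about four mismatches and usually forms a stable duplex. At 80%, it carries about 26, so many fragments bind poorly or wash away. The distant isolate also lacks more CFT073 genes altogether, which average nucleotide identity does not count. The score therefore supports ranking these isolates by relatedness, although it is not proportional to identity and may not resolve close neighbors.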